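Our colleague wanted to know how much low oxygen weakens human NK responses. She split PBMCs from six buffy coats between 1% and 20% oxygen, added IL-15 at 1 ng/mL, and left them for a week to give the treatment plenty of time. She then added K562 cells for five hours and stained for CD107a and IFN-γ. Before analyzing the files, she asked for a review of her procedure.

A week's exposure is the usual way to maximize suppression, but the control changes too. Normoxic NK cells divide and apparently lose cytokine output as they do, while hypoxic cells barely divide. By day 7, expect similar CD107a and higher IFN-γ in hypoxia, even though killing remains impaired. She should repeat the PBMC challenge on day 3, when both markers show suppression, and use week-old cultures to measure target death or proliferation. Evidence for this timing is limited, so she should first check both days in a few donors.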